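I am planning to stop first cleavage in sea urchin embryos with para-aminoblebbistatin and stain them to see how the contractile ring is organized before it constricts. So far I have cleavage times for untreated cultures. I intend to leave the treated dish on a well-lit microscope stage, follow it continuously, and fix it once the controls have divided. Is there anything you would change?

Take the treated dish off the stage and keep it in darkness until fixation. Although the inhibitor is described as photostable, 5–7 minutes of very bright fiber-optic light can set arrested embryos furrowing, and even dividing, while they are still in the drug. You could end up describing contracting rings as arrested ones.

Vortex the stock into calcium-free seawater to give 100 µM. Begin treatment about 60 minutes before cleavage for purple urchins at 10–15°C, adjusting for faster species, and cover the dish. Watch solvent-treated siblings for timing. For spot checks, inspect 200–300 µL quickly with the lamp low, and never return that sample. Fix the unexposed culture in dim light.

Arrested embryos should show broad bands of myosin clusters, whereas released furrows should show concentrated actin and myosin. No safe light level is established, and release is known only qualitatively in one species. Try several viewing times on spare embryos beside dark siblings at a matched temperature to learn what your microscope allows.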